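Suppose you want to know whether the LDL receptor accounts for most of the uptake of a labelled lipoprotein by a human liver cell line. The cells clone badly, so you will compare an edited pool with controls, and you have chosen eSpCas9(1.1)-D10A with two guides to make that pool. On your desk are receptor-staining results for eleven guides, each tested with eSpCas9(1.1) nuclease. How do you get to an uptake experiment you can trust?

Most of us would pair the two best cutters. But a poor cutter, even one with a lengthened or shortened spacer, may belong to the best nickase pair. Miss that pair, and extra unedited cells will make uptake look less dependent on the receptor. So keep all eleven, and test opposite-strand, PAM-out pairs within about 100 bp with your nickase, in independent triplicates. Rank them by background-subtracted knockout divided by transfected fraction. Weak guides do not always recover, so repeat the winner and check receptor loss in your pool before measuring uptake.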